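Dear colleague,

EDTA is meant to open up bacterial surfaces so that a fluorescent probe can reach the wall. Yet some species that label well without it go dark in its presence. Possibly it strips the layer bearing the binding sites, or removes metal ions that binding requires.

Likewise, the enzyme mixture Accutase is meant merely to release macrophages from plastic, but a long, warm treatment weakens staining of their surface protein CD11b, probably by cutting it. In each case, getting at the sample may remove the thing sought.

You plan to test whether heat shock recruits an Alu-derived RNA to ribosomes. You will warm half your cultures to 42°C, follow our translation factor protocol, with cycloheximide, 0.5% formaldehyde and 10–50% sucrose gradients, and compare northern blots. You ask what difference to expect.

Your answer likewise depends on an attachment outlasting the preparation, and weak attachments often don't. Lysis and spinning are your EDTA, and the RNA is your surface marker. I suspect that both samples will look largely free, and you could dismiss real recruitment.

My examples call for gentler handling, but you need a stronger hold. A labile RNA can require about 2% formaldehyde for 10 minutes at room temperature, well beyond our usual dose. Sonicate afterwards to open the cells; fixed polysomes will survive it. Pilot 0, 0.5, 1, 2% and one higher dose, scoring the RNA's share at 40S and heavier. Let the peaks broaden, and stop where that share plateaus or just before lysis fails.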